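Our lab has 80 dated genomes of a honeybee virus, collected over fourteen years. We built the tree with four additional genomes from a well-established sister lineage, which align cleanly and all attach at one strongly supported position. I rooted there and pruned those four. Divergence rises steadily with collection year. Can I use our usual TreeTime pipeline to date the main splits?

Yes, go ahead. TreeTime can run into trouble when it must choose an unknown root by root-to-tip regression, because that ignores shared ancestry and a wrong choice distorts branch durations. Your sister lineage has already supplied a reliable root, so that step never happens. Given the correct root, TreeTime should fit about as reliably as programs that estimate root and dates together.

Run `treetime --tree rooted.nwk --aln aln.fasta --dates dates.csv --keep-root`. The last flag preserves your outgroup placement. Then review the fit as you normally would and report the dates.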